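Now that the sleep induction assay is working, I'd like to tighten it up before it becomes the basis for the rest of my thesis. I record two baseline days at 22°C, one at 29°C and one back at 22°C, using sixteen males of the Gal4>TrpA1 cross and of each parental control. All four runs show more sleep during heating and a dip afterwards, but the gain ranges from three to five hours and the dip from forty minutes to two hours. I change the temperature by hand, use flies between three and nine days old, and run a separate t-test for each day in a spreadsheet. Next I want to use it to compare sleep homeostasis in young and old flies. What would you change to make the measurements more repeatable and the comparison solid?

First check that the dip reflects homeostasis. Many brain drivers also label ventral nerve cord neurons, which may cause the dip even when brain cells cause the gain. Parental controls can't reveal this, so repeat with and without tsh-Gal80, confirming with GFP that it removes cord expression but spares your target cells. Test its effect on gain and dip separately. If a comparable gain remains but the dip vanishes, don't call it rebound. If both persist, homeostasis remains possible.

For repeatability, fix age and temperature timing, your likeliest sources of variation.

1. Collect males over one or two days and rear them at constant density at 21 to 22°C. Compare roughly 5 and 35 days old, staggering crosses so both ages run together.
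2. Program the incubator to switch at lights-on, and put a temperature logger beside the tubes.
3. Allow two days of acclimation and record three recovery days, since old flies may recover more slowly. Exclude deaths by a preset rule.
4. Aim for 32 flies per group in at least three independent runs, mixing groups across monitors. Keep both parental controls at both ages, because heat itself alters sleep.
5. Calculate each fly's gain and dip against its own baseline at matching clock times.
6. Replace the t-tests with a mixed model of genotype, age and day, with fly and run as random effects. Your key test is whether the dip, relative to controls, changes with age.

Old flies may gain less sleep, so plot dip against gain, or shorten heating in young flies to match them. Confirm with twelve hours of overnight mechanical deprivation, which tests homeostasis independently of TrpA1. Also check that heated flies wake to a tap, since monitors score any immobility as sleep.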